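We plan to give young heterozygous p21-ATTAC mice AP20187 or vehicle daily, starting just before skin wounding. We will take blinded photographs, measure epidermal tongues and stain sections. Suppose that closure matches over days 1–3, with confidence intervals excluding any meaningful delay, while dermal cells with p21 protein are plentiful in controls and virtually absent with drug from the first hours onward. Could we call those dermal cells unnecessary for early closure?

The usual objection is too few mice, but your intervals would answer it. A null result after cell removal can also mislead when missed cells carry on the job. Neuroanatomists face something similar when tracers miss early-born neurons, which are then misclassified.

In this line, a single 2 mg/kg dose can delay closure in homozygotes but not heterozygotes, probably because one copy leaves survivors. Labs' results are mixed, so measured depletion has to decide. Your sections provide that check, and would show essentially no dermal survivors during the early period when stored mRNA supplies p21.

You could therefore read the result normally, without breeding homozygotes. Report the counts, and conclude that dermal p21-positive cells are not needed for normal closure over days 1–3 under your conditions.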